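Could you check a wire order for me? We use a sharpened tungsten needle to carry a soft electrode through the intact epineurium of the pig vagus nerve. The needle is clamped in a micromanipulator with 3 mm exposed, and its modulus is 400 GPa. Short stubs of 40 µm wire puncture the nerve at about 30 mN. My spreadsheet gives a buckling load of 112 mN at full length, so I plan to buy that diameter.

Your 30 mN is the load that builds as the sheath dimples before tearing. Throughout that loading, the point can skate over the curved surface, or catch and move sideways as the nerve rolls. Your spreadsheet assumes a pinned tip (effective length factor K = 0.7), which sharpening cannot guarantee. With a free tip, your needle carries only about 14 mN.

Before ordering, size it as a fixed-free column, with K = 2.

1. Require π²EI/(2L)² to exceed the puncture force F, where E is the modulus, L is the exposed length, and I = πd⁴/64.
2. Solve for the diameter: d = [64F(2L)²/(π³E)]^(1/4), or about 49 µm.
3. Remeasure F with stiff stubs of that diameter and recalculate.
4. Only then add margin for force scatter and wire tolerance. If the needle becomes too damaging, shorten it while keeping K = 2.

Support for this rule is limited and comes from excised ganglia, so film repeated insertions into fresh nerve at surgical angles while recording force. An abrupt drop marks puncture, whereas bowing without a drop marks buckling.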